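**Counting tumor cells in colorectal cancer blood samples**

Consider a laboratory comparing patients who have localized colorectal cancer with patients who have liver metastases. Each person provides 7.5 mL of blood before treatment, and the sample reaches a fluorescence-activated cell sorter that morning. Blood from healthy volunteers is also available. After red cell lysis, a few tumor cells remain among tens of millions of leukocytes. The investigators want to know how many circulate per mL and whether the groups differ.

The customary approach counts EpCAM-positive, CD45-negative cells, but it discards real tumor cells that carry CD45. Uptake of leukocyte vesicles is one source of the protein. Such cells appear more common in metastatic colorectal disease, so the loss could distort this very comparison. Their share varies too much between patients for a fixed correction.

The following procedure recovers some of them.

1. Stain the fresh sample for EpCAM, viability and DNA. Add CD3, CD14, CD16, CD19, CD20 and CD56 in a shared lineage channel, omitting markers expressed by the tumor. Always keep CD45 in a separate channel.
2. Draw broad singlet and scatter gates, because the targets may be leukocyte-sized. Retain live, nucleated cells.
3. Split these by lineage signal, ignoring CD45, and keep both branches.
4. Select EpCAM-positive cells in each branch, using fully stained healthy blood and fluorescence-minus-one controls to place the boundary.
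5. Sort the lineage-negative cells into CD45-negative and CD45-positive subsets. Image the latter to exclude tumor-leukocyte doublets.
6. Sort the lineage-positive candidates separately. Tumor cells can carry CD3, CD14 or CD16, but other cells also land here. Decide their identity by imaging and, ideally, copy-number comparison with the patient's leukocytes.

Calculate cells per mL as (both lineage-negative subsets + verified lineage-positive tumor cells) / 7.5. Compare the patient groups on each subset as well as the total. Establish each subset's background from 7.5 mL of healthy blood, remembering that leukocytes missed by the cocktail mostly enter the CD45-positive subset.

To test recovery, include tumor cells cultured for about 16 hours across a permeable insert from leukocytes. Confirm that they have gained CD45 and remain lineage-negative before spiking. Ordinary cultured cells cannot reveal this loss.

Genomic support for the additional subsets is limited, making local verification important. Clusters and EpCAM-negative cells still escape, and prognostic thresholds derived from CD45-negative counts cannot be used for the combined figure.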